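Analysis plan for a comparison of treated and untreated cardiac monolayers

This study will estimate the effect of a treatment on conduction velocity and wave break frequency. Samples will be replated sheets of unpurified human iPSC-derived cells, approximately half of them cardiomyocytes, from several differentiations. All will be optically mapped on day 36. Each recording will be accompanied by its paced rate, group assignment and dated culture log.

Age at dissociation will be controlled separately from age at mapping, because cultures replated beyond about day 20 can reconnect poorly and mimic a treatment effect. Both groups will be replated on day 15 and remain on that substrate. The primary analysis will include only sheets whose logs confirm replating on days 12-18, on matching days across groups, with at least 10 days of recovery. Later platings will be reported separately. Because evidence for the boundary is limited, a pilot will map untreated sheets on day 36 after replating on days 14, 18 and 24.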